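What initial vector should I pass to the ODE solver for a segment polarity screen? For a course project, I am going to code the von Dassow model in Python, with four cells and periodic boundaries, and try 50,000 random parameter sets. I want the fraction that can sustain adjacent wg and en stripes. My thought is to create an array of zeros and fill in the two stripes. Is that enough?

Each result in a screen like yours comes from following one parameter set forward from one initial vector. The model can have several stable outcomes for the same parameters, so a failed run only tells you that this particular start did not lead to stripes. With your array of zeros, most sets that can make the pattern will fail.

The important omission is ci and ptc, which embryos express before en. Build a fresh vector for each of your 50,000 sets as follows.

1. Take the equations for ci, CI, CN, ptc and PTC, substitute zero for EN and HH, and find the nonnegative solution at which all five derivatives vanish.
2. Write that solution into the three cells outside the en stripe, counting the wg cell among them. Leave the five species at zero in the en cell. These first two steps deserve most of your care.
3. Enter 1 for wg in its cell, and 1 for both en and EN in the posterior neighbor.
4. With that wg pattern held fixed, calculate the transport and decay steady state of intracellular and extracellular WG, and enter it. This probably makes only a small contribution.
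5. Keep all remaining entries at zero, and integrate.

You should get something like six times as many successes. Avoiding large early concentration swings is one possible reason, though the gain might instead come from putting the repressor CN where en has to remain off.

For a check on your code, pick out the sets that meet four approximate rules at steady state. Intracellular WG should exceed the half-maximal constant for wg autoactivation in the wg cell, and it should fall below that constant in the neighbor. Extracellular WG reaching the en cell should exceed the en activation constant, and CN in cells without EN should exceed the en repression constant. Roughly 40% of such sets pattern from the solved start, against under 10% from zeros.

Use the solved vector for the whole screen, and state it alongside the fraction you report.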